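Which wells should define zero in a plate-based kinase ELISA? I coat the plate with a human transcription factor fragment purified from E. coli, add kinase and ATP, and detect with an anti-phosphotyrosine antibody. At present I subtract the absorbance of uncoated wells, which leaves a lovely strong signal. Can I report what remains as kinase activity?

Use wells coated with the same substrate batch, without kinase. Even proteins lacking kinase domains can leave E. coli phosphorylated on tyrosine, serine and threonine, and uncoated wells miss that. Its frequency is unclear, so check your untreated stock by blot and mass spectrometry. Phosphatase pretreatment may leave signal behind and cannot guarantee a zero.

Divide each unsaturated, blank-corrected reading by the amount of bound substrate, then subtract the no-kinase value. Report only reproducible increases requiring ATP and active kinase. Any later site mapping needs that untreated stock alongside too.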